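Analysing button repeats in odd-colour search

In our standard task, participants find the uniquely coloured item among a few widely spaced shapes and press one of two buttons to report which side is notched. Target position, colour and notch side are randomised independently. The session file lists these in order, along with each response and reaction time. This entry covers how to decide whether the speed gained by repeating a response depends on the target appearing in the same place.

Examine several preceding trials. A benefit that looks confined to one position one trial back can appear elsewhere from two or more trials back.

1. Code lags k = 1 to 8 before excluding anything, because deleting rows changes the lags. Set R_k to +0.5 for a response match and −0.5 otherwise, and code colour matches, C_k, likewise. Let P_k record whether the current target's location then held a target, a distractor or nothing. Store the distance between targets, d_k.

2. Regress reaction time on R_k, P_k, their interaction and C_k for all lags together. Use a mixed model, since effects vary among participants. Plot switch-minus-repeat benefits by lag and position category, with confidence intervals.

3. Test the different-position benefit at lag one, its average over a prespecified older window such as lags two to five, and their difference. This step matters most, because even a precise zero at lag one leaves later transfer open. Claim strict specificity only if both estimates exclude a meaningful benefit.

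4. Replace the response terms with H = Σ R_k × λ^(k−1) × g(d_k), where retention λ lies between zero and one. Fit complete transfer (g = 1), strict specificity (g = 1 at zero distance, otherwise 0) and graded transfer (g = exp(−d/σ)). Estimate λ and, where present, σ by maximum likelihood for each participant, then compare AIC. Include all three, because comparing only the extremes forces partial transfer into the wrong category.

5. Predict held-out blocks, since the advantage over a no-history model may shrink considerably on fresh data. Overlay predicted and observed lag profiles too, since a winning model can still predict too much transfer early and too little later.

Evidence for delayed transfer is limited and its mechanism is unsettled, so estimate its size in each dataset. Dense displays with constant distractors may show little priming beyond one trial.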